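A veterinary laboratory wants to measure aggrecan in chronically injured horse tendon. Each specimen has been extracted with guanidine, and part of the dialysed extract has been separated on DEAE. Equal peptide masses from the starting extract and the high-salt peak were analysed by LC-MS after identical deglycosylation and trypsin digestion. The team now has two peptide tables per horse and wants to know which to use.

Each peptide's intensity arises from all the molecules containing it, whether whole or cleaved. Suppose the extract holds N such molecules in protein mass M. A fixed injection gives a signal proportional to N/M. If the peak recovers fractions f of those molecules and p of the protein, its signal is proportional to fN/(pM). With comparable response, peak/extract therefore equals f/p.

Now let c be the share still joined to glycosaminoglycans, and r their recovery. Chainless fragments elute earlier, so f is approximately cr, and signal falls whenever cr < p. Illustrative values of c = 0.1, r = 0.6 and p = 0.2 give 0.3. A domain with c = 0.8 instead gives 2.4.

This explains why, in aneurysmal aorta, G1 falls despite roughly threefold proteoglycan enrichment, G3 tends to rise, and totals can conceal both. Tendon's balance needs checking, so plot log2(peak/extract) in 50-residue bins against the domains, and blot for G1 fragments.

Use the extract table for total extractable G1. Use the peak table for chain-bearing forms, reporting G1 and G3 separately.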